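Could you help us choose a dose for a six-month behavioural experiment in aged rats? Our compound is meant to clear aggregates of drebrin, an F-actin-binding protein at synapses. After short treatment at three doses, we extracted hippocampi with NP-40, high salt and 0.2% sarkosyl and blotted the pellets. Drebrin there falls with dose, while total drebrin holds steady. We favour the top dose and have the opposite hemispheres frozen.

Postpone the choice until you have measured drebrin in a fraction that is free of detectable actin and still holds a known aggregate. Your present washes leave filaments behind, probably with functional drebrin attached. The top dose might be stripping drebrin from the cytoskeleton while leaving aggregation unchanged or making it worse.

Begin with spare tissue and an aggregate-containing reference. Use 50 mM HEPES, pH 7.5, at 0–4 °C, carrying the pellet forward throughout.

1. Treat a 10% homogenate with 0.5% Triton X-100 and centrifuge for 20 minutes at 20,000 × g. Resuspend and do this again.
2. Give two washes in 1.6 M sucrose containing 0.5% Triton. Use 45 minutes at 130,000 × g for these and all subsequent spins.
3. Digest for 16 hours with DNase I at 40 units/mL in 1 M NaCl, 20 mM magnesium chloride and 30 mM calcium chloride. Centrifuge, then wash with the enzyme omitted.
4. Give two washes in 0.5% sarkosyl.
5. Take up the final pellet in 8 M urea plus 1% SDS.

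The decisive check is to probe for both actin and the reference aggregate. Wash harder if actin remains, and back off if the reference is lost. Recovering the reference alone is insufficient, because a mild preparation does that too.

Once both checks pass, process the frozen hemispheres and blot total, mild and stringent fractions for every rat. Have someone unaware of dose call faint bands present or absent, then compare proportions. Ask whether positive rats have less mild-pellet drebrin, including within dose groups. Given constant totals, that would suggest redistribution into aggregates, though it would not establish it.

Advance a dose only if stringent-pellet drebrin falls relative to vehicle. Reversal between preparations has little evidence behind it so far and may not occur for drebrin. Harsh washes also sacrifice some aggregates, so blank lanes in every group would not demonstrate clearance.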